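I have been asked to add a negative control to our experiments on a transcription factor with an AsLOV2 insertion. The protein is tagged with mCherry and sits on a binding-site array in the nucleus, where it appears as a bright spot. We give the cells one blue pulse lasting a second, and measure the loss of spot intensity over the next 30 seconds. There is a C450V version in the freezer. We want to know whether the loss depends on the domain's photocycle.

Is there any reason to avoid the plasmid we already have? I know that C450V can mislead when cells are lit for hours and a reporter accumulates. In that setting it can retain a response of around 20-fold, possibly through flavin photoreduction, and so can the lit mimic I532E/A536E. For an overnight expression assay I would make Q513L first.

Here, though, the light lasts one second, and I watch the protein itself for half a minute. There is no prolonged exposure and no expressed product building up. Blocking adduct formation addresses exactly the fast event I am asking about, so I will use C450V as usual.

I will image it alongside the parent with the same pulse, include unpulsed cells to measure bleaching, and normalize each background-subtracted spot to its starting intensity. I will also confirm that the mutant forms a proper spot beforehand. Reports on these mutants vary between labs, so I will look at its trace before calling it unresponsive. If it stays flat while the parent's falls, I have my control.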